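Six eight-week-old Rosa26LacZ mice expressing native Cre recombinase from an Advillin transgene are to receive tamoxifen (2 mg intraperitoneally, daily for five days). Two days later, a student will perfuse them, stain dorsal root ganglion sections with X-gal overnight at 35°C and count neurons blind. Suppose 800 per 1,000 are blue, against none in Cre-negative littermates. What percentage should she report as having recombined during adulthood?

A blue neuron is one in which Cre removed the reporter's stop cassette at some time, allowing beta-galactosidase to be made. The excision is permanent, so the stain carries no date. Assigning it to adulthood requires Cre to have been inactive until the injections.

Native Cre lacks the modified oestrogen receptor domain that makes CreERT2 depend on tamoxifen. It enters the nucleus whenever it is expressed, and Advillin-driven expression begins in sensory neurons during late embryonic to early postnatal life. Recombined cells will therefore have accumulated for weeks before treatment, probably accounting for nearly all the blue neurons. The unstained Cre-negative littermates exclude endogenous galactosidase and reporter leak, but say nothing about timing.

The student cannot report an adult recombination percentage from this experiment. She can report that 80% of neurons were reporter-positive at about nine weeks, reflecting cumulative recombination. Cre-positive mice given only vehicle should also show about 80%, with essentially none attributable to tamoxifen. Measuring adult induction requires Advillin-CreERT2 mice, with vehicle-treated Cre-positive controls to establish background recombination.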